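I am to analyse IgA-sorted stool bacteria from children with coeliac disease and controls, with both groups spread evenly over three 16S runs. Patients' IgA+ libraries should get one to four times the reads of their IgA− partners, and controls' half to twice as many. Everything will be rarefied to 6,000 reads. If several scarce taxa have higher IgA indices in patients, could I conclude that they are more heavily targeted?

Most people would ask whether run differences could pose as disease, but the groups share the runs evenly. What they don't share is the measuring effort spent on the two halves of each score. Whenever a score responds to something besides its target, groups differing in that something can seem to differ biologically. Total lysosomal dye fluorescence in tumour spheroids is like this: it sounds like a stress readout, but largely follows how much living tissue there is.

My extra quantity is raw depth imbalance. Denoising may strip rare variants from the patients' shallower IgA− libraries, making scarce taxa look coated, and I would be nominating false immune targets. That direction is only plausible.

The IgA index can depend on this imbalance even when both fractions are rarefied equally, so I couldn't draw the conclusion yet. I'll save log2(IgA+ reads / IgA− reads) before rarefying, test its effect by PERMANOVA, and enter it beside group, batch, age and sex in each taxon's model. I'll distrust hits that vanish, but report both versions, since real coating differences could also produce imbalance.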